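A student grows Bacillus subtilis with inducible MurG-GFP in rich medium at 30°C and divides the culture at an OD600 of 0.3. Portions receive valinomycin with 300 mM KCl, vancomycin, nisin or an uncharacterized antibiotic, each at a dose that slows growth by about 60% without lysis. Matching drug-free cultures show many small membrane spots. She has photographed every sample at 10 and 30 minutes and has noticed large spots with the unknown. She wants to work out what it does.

**Question 1. What should the valinomycin images show, and why?**

They should show large membrane foci alongside small ones, with fewer small ones at 30 minutes. MurG apparently needs no potential to bind, so it follows its fluid domains. Depolarization clusters MreB, which is thought to collect some domains and leave others intact.

**Question 2. Do the unknown's large spots demonstrate wall inhibition?**

No, because all three references produce them. She should score small foci and cytosolic signal separately in phase-dense cells. Surviving small foci resemble valinomycin, their loss resembles vancomycin, and additional cytosolic fluorescence resembles nisin. These qualitative patterns rest on one drug per class, so she should first verify them in her controls.

**Question 3. What would justify naming a mechanism?**

She should test depolarization with both DiSC3(5) and GFP-MinD, since either can mislead alone. She should also overlay GFP-MreB images taken 30 seconds apart, considering only unclustered, membrane-bound signal. Complete overlap indicates arrested wall synthesis. Depolarization with continued movement supports valinomycin-like action.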